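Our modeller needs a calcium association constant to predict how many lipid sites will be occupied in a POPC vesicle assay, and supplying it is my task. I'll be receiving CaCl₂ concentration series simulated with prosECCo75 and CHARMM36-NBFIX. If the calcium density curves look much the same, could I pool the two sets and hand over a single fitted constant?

Pooling would blend two quite different affinities. NBFIX binds much less calcium to POPC than prosECCo75 despite their similar profiles, and every predicted occupancy would inherit my mistake.

The fit needs directly bound ions. I'll count Ca²⁺ within 0.325 nm of any phosphate or carbonyl oxygen, take the average per lipid, and fit it against the concentration far from the bilayer, separately for each model. I'll hand over the prosECCo75 constant as the working value, since that model falls only slightly below the experimental isotherm.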